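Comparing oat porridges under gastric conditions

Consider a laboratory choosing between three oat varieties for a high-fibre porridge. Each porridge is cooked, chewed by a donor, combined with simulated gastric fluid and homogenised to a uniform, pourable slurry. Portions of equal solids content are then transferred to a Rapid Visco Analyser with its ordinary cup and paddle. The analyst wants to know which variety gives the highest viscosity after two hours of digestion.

Use the ordinary cup and paddle as supplied, and compare the final apparent viscosities. Load about 25 ml at pH 3 with pepsin, hold it at 37 °C, and stir at a fixed speed, such as 120 rpm, for 120 minutes. Run each variety in triplicate, in random order, and keep the preparation identical throughout.

A smooth cup causes trouble when a chewed bolus enters it as a cohesive lump in thin liquid. The paddle can then tow the lump around without mixing it, and the reading represents the digest poorly. That case calls for three thin vertical wall baffles, which narrow the gap to about 1 mm and give the lump fixed edges to break against.

These porridges, however, were homogenised before loading. No lump remains, and the paddle meets representative material from the start. Baffles would alter the calibrated geometry with nothing to break up. A trace without spikes is expected and can be read in the normal way. It describes the thickness of the slurry, and does not show how fast an intact mouthful would disintegrate.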